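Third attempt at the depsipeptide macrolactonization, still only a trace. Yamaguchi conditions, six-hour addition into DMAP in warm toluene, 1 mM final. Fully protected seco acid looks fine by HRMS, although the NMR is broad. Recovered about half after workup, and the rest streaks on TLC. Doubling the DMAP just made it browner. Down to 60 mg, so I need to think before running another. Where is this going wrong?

My best bet is that closure is slow and the activated acid decomposes in warm DMAP, which fits the browning. I have three causes to consider:

- Base-promoted damage comes first, especially oxazolone formation if the acid is an N-acyl amino acid. I'd switch to MNBA (1.5 equivalents) and DMAP (3 equivalents) in dichloromethane at room temperature, adding slowly to 1 mM.
- Activation may be incomplete, or the anhydride may hydrolyse while waiting. Either returns seco acid, so I'd dry it azeotropically and use fresh reagent.
- The precursor may be impure, which HRMS won't exclude. I'll check LC and a warm DMSO-d6 NMR, where sharpening would suggest rotamers or aggregation.

The quickest test is to activate 1 mg and quench portions with benzylamine after one and six hours, then another after warming with DMAP. Little amide initially means poor activation, a decline means the anhydride doesn't keep, and loss only after warming implicates the closure conditions.

I'll then try MNBA on 2 mg, check for epimer and dimer, and keep recovered acid separate in case it has epimerized. At least 40 mg stays untouched. If there's still only a trace, I'll rebuild with the ester made early and close at an unhindered amide, usually the more reliable route.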